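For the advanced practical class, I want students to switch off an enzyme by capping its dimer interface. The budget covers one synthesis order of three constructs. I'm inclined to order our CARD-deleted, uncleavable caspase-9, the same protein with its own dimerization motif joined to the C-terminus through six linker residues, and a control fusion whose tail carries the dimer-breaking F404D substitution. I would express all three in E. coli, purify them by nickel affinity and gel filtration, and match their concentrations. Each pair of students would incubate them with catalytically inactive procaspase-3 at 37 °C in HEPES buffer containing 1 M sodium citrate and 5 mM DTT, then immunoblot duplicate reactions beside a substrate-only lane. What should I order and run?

Without its CARD, my caspase-9 depends on citrate to drive dimerization, so the parent should cleave procaspase-3 and a working cap should reduce that cleavage. The substrate is inactive and cannot process itself, and the substrate-only lane covers background breakdown. Using uncleavable caspase-9 also removes differences in self-processing between constructs.

Could the tail fail to reach? Six linker residues sounds short, but the native residues following the motif add some reach, and the C-terminus should lie reasonably near the interface. A tethered motif has a high local concentration, giving it a fair chance against a second monomer even in citrate. I can't be sure it will dock, but I have no firm basis for choosing another length, and testing one would cost me the control. That control matters because it shows whether merely extending the C-terminus damages the enzyme.

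However, F404D does more than spoil recognition. It replaces an exposed hydrophobic residue with a charge, making the control tail less sticky in general. In 1 M citrate, which salts proteins out, the intact-motif fusion could aggregate while the parent and control stay dissolved. That would produce exactly the blot I am hoping for without any capping. Gel filtration in ordinary buffer would miss it, as would matching concentrations beforehand. For such a short tail I consider this a modest risk, but nothing in the class experiment would reveal it.

I'll order the three constructs and keep the planned assay. Once, before the class, I'll incubate each at its working concentration in the citrate buffer at 37 °C for the full reaction time, spin hard, and compare total and soluble caspase-9 by blotting for the His tag. If all three stay comparably soluble, students can reasonably read reduced cleavage by the intact-motif fusion alone as capping.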